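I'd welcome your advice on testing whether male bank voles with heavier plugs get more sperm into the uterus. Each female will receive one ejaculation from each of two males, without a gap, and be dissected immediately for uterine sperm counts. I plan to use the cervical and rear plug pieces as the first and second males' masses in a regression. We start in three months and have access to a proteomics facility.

A plug recovered after two matings can hold both males' protein, whether whole or broken. When a mixed one splits, the cervical piece contains both and the rear only the second male's. On your schedule, expect roughly a quarter to be mixed and the rest to belong wholly to male two. Whether mixing involves bulk fusion or just surface seepage, position won't establish ownership.

1. For at least 40 days, give one male food with half its lysine carbon-13 labelled and his competitor matched unlabelled food. Check for full labelling through single matings.
2. Trypsin-digest both ends of all plugs and pieces. Obtain heavy (H) and light (L) mass spectrometry signals for an abundant single-lysine plug peptide, corroborating with others.
3. Compute H / [0.5(H + L)], the labelled male's proportion of the protein sampled. Don't multiply it by plug weight.
4. Report mixed plugs and retain them for retention analyses, with individual masses missing.

Regress sperm counts on confirmed second-male plug masses. To represent both males' plug sizes, use seminal vesicle mass, validated against single-mating plugs collected after at least seven days' rest.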